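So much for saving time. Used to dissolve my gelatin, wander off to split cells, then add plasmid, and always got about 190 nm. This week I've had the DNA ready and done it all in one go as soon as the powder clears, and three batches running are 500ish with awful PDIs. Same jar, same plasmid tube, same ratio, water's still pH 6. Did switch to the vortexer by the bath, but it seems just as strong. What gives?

My best bet is temperature. Splitting cells gave the gelatin time to cool if it was out of the bath, and now you're mixing it hot. Hot type A gelatin forms much larger, less uniform particles with plasmid, possibly because compact packing needs the helical structure it loses above roughly 40 °C. So that break was probably a real step in your protocol. Dissolve as usual, then bring both solutions to a measured 37 °C before mixing. Err on the cool side, since even room temperature works better than hot.

Next is incomplete dissolution, and it moves to first if the tube used to stay in the bath while you were away. Gelatin looks clear before its swollen fragments have fully dispersed, and those can seed aggregates and dominate a DLS reading. Let the powder swell in room temperature water for 15 minutes, then give it 30 minutes at 40 to 55 °C with gentle mixing before cooling.

The vortexer is less likely, though two that feel alike can mix differently. Check that it pulls a full vortex with your usual tube and volume.

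You can separate these in an afternoon with one gelatin stock and four small preps. Mix the first as soon as the powder clears. Cool the second to 37 °C in a beaker of water and mix straight away. Keep the third in the bath for your usual absence and mix it hot. Use the new vortexer for those three, and make the fourth exactly the old way on the old one. Read them all at the same temperature and time after mixing.

If quick cooling rescues the size, it's temperature, and if the hot hold does, it's dissolution. If only the fourth works, repeat it on the new vortexer to see whether you need the full rest or the old machine. Should all four fail, run gelatin alone and a water blank on the DLS, and check the pH of the finished mixture.

You can still save the time by starting the gelatin first and preparing the DNA while it cools in a 37 °C bath.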